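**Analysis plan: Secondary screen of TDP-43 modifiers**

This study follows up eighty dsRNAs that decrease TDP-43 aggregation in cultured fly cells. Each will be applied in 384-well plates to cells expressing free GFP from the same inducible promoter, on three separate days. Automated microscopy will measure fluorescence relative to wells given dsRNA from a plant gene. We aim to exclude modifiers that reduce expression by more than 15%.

The first quantity estimated will be c, the per-cell GFP intensity with plant dsRNA divided by that in mock-treated cells. A chance match to a fly transcript could push c below one. Our filter would then accept true losses of up to 1 − 0.85c, or 32% if c were 0.8. How often this occurs is unknown.

Every plate will therefore carry identically induced mock wells and a second, unrelated control, chosen to lack 19-nucleotide transcriptome matches on either strand. Confidence intervals will treat days as replicates.

If the three conditions agree well within 15%, scoring will proceed unadjusted. If both dsRNAs depress GFP similarly, we will suspect the treatment generally and normalize to dose-matched controls. If only the plant dsRNA depresses it, we will replace that reagent, multiply existing ratios by c as an interim measure, and repeat both assays on retained modifiers.

An inducer titration will check that a 15% loss cannot itself reduce aggregation, and we will tighten the limit if needed. Final hits will require confirmation with non-overlapping dsRNAs.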